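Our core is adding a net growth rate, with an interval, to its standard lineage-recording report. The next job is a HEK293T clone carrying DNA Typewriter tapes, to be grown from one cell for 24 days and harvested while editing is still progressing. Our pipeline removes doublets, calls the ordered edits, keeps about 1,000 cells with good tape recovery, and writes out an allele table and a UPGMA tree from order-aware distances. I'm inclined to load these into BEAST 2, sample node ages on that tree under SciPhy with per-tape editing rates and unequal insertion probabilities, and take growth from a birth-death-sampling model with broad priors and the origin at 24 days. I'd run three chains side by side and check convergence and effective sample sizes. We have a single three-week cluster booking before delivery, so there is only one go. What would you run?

The weak point is holding the UPGMA topology fixed. Growth is inferred from branching times, and those depend on which cells are joined. If the clone reaches a few million cells, net growth is around 0.6 per day, and most branching among your sampled cells falls in the first twelve days or so. Assuming a dozen tapes gaining one or two edits a day between them, many short branches carry one edit or none. Missing tapes and common insertions will then cause wrong joins. SciPhy would have to explain shared edits as independent events, shifting node ages and editing rates. I cannot say how large the growth bias would be, but three chains could agree perfectly on a narrow, misplaced interval.

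Saturation worries me less because editing is still progressing, and your model already handles unequal tape rates and insertion probabilities. Birth, death and sampling fraction cannot all be separated, but net growth is the combination best constrained by the tree. Selecting for tape recovery should be tolerable unless recovery tracks lineage.

Freeing the topology for all 1,000 cells risks missing delivery. Three weeks is 1.8 million seconds, or about 40 million proposals per chain at a guessed 50 milliseconds each, which may be too few for a tree that large. With 200 cells, proposals should be about five times cheaper and there are a fifth as many nodes to move. Two hundred branching events could still constrain growth to something like 10 to 20 percent, so the lost precision is affordable.

I would draw 200 of the retained cells at random and sample topology and node ages together, using UPGMA only as a starting tree for one chain and random starts for the other two. Keep SciPhy and the 24-day origin, with the sampling prior covering 200 divided by the harvest population. Once the chains agree and effective sample sizes exceed 200, report the pooled growth rate and its 95% credible interval.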